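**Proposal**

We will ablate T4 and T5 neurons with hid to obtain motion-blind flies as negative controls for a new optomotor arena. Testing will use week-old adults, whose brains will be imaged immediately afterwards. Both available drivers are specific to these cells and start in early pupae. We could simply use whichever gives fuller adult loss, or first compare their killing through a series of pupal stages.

**Review**

Collateral killing of motor neurons would be the usual concern, but the drivers' specificity answers it.

The first option resembles a risky habit, in which one observation certifies coverage that it never measured. In cultured cells given several plasmids, for example, one visible marker doesn't guarantee expression of the rest. For this to mislead, unaffected cells must be present when they count, and go unnoticed. That can happen in studies of pupal growth, since Hid may leave half the membrane signal two days after driver onset despite near-total adult loss.

Here the cells need only be absent in the arena, and each brain is inspected at that very age. Slow removal in the pupa is immaterial. Take the first option: use the driver with fuller adult loss, confirm it in the tested flies as planned, and omit the pupal series.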